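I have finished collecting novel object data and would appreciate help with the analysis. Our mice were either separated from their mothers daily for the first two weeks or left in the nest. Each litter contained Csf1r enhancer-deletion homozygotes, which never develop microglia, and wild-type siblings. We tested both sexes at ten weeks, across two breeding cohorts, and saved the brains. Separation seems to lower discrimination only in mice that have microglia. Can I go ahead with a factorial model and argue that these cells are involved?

Data like yours arise from two manipulations, the rearing treatment and whatever removes the microglia, and the control animals carry any burden that comes with delivering the second. With neonatal clodronate, that burden includes anesthesia, injection and empty liposomes, which can alter microglia. A deficit might then depend on stress plus delivery, a possibility that calls for saline and uninjected groups in each rearing condition.

Your mice lack microglia by inheritance. Their wild-type siblings received no vehicle or injection, so that second challenge is absent and their deficit estimates separation alone. Go ahead with the groups you have.

1. Confirm in the saved brains that microglia are missing in the homozygotes under both rearing conditions.

2. Fit discrimination against rearing, genotype, sex and their interactions. Include cohort, and add a random effect for litter because siblings share their rearing.

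3. For each genotype and sex, take the separated mean minus the undisturbed mean. Subtract the wild-type difference from the mutant difference and report that contrast with its confidence interval. This is the result that matters most, since significance in one genotype and its absence in the other does not show that they differ.

4. Check that the wild-type deficit has a similar direction and size in both cohorts.

5. Compare genotypes among undisturbed mice, including total exploration time. If the mutants already perform near chance, they have little room to worsen, and apparent protection could be a floor effect.

If the interaction holds and undisturbed mutants discriminate well, write that separation impaired recognition memory in wild-type mice and that the impairment was reduced in mice lacking microglia. That supports microglial involvement in the effect of separation. Because the cells are absent throughout life, the experiment does not tell you at what age they act, and developmental compensation deserves the usual mention.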